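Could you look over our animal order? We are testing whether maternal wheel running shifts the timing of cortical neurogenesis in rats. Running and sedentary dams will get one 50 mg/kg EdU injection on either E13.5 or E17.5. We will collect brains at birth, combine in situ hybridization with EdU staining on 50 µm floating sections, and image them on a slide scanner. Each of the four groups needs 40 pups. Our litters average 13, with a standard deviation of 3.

I would halve the EdU before ordering anything. Your average comes from untreated mothers, and a single dose above roughly 25 mg/kg can leave fewer pups at term. EdU is harsher than BrdU, with damage that develops as cells keep dividing. Don't assume the E17.5 groups will escape it. Here is my plan.

1. Give every group 25 mg/kg, with the sperm-positive day as E0.5. Litters generally stay near normal at that dose, and neurons remain easy to detect even at 10 mg/kg.

2. Finish the hybridization first. Then freshly mix, in order, PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide, and incubate the permeabilized sections for 30 minutes. If scans look faint, work on staining and exposure before touching the dose.

3. Multiply your usual litter size by the fraction you expect to retain to get m. That fraction should now be close to one, making m about 13. Staying at 50 mg/kg would require a pilot, with failed litters entered as zeros. Purely as an illustration, losing half the pups would roughly double your order.

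4. Pick the smallest n for which n × m − 1.645 × s × √n reaches 40, using your standard deviation for s. Four pregnant dams give about 42 pups or more with roughly 95% assurance, so you need sixteen overall. That covers yield only. Exercise is assigned to mothers, so check separately that four independent litters per group provide enough power.

5. Book staggered deliveries. Check early live births against your records, and confirm that E13.5 labels deeper cortex than E17.5. If litters run small while staining is strong, move toward 10 mg/kg, keeping the dose matched across the groups you compare.

Those early checks matter because evidence for the exact cutoff is thin. It doesn't cover repeat injections or older offspring, and normal births can't rule out harm to labeled cells.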